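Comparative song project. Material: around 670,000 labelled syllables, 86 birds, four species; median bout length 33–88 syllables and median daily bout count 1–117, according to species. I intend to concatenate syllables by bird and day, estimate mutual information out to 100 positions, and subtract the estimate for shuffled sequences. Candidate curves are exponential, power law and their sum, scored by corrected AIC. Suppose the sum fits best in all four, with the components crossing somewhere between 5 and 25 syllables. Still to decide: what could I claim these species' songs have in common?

The step I would examine first is joining bouts, because it treats syllables separated by long silences as neighbours. On days with many bouts, the fraction of pairs crossing a join is roughly the lag divided by bout length. That is about 6–15% at lag 5, 30–75% at lag 25, and most pairs at lag 100, so the tail includes plenty of them.

To mislead you, though, the joins would have to create a slowly declining excess of information. Joining independent bouts mostly adds unrelated pairs, which weakens the tail. Stereotyped openings and endings can add some structure, but variable bout lengths blur it. Your slow component also takes over at lags shorter than a typical bout, and a species with a median of one bout a day has no joins on at least half its days. Concatenation could alter the exponent and crossover, but it is an unlikely explanation for the same shape in all four species. Dependence that persists between bouts would be real structure, although you should describe it as such. Shuffling within each bird and day, and refitting with only within-bout pairs, will make that distinction clear.

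The other risk is reading a mechanism into the fit. Corrected AIC ranks only your three candidates, and over a tail spanning roughly one decade, several exponentials or slow drift in syllable use can resemble a power law. This limits the interpretation without removing the evidence for a slow component.

You could claim that all four species share a two-part sequential organisation: a rapid, approximately exponential decay at short range, consistent with local Markov-like transitions, and a slower decay, well described by a power law, that dominates beyond about 5–25 syllables. Their daily sequences therefore retain longer dependencies than a single exponential describes. That is compatible with hierarchical organisation, but does not establish hierarchy or a shared neural mechanism.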